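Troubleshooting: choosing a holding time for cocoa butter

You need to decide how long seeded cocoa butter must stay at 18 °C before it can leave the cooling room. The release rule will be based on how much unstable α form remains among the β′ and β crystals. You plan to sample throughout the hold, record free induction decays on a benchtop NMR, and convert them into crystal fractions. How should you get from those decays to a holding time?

Get the α fraction right first. In β/β′-rich cocoa butter, the usual fit (a Gaussian, a liquid term and one damped sinc fixed at A = 0.2 µs⁻¹) assigns roughly a fifth of the signal to α that diffraction does not show. You could keep extending the hold to remove crystals that are absent. Early on, at around one-third solids, even the dominant form can come out wrong.

Use a restricted distribution fit:

1. At each time point, acquire about 100 µs of free induction decay, followed by a CPMG echo train covering the liquid decay.
2. Represent α by exp[−½(t/T)²], with 20 linearly spaced T values from 11 to 13 µs.
3. Represent β/β′ by exp[−½(Bt)²]·sin(At)/(At), with 40 linearly spaced A values from 0.145 to 0.190 µs⁻¹.
4. Add three sets of exp(−t/T), each with 100 logarithmically spaced T values: 17–45 µs for further β/β′, 50 µs–2 ms for semisolid, and 2 ms–1.2 s for liquid.
5. Optimise B on your own data, starting near 0.06 µs⁻¹, and then fix it.
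6. Fit the whole decay, freeing only the amplitudes and keeping them non-negative.
7. Sum each class, pooling both β/β′ sets, and divide by the total. Plot α against holding time.

Is this sure to work? No. It removes most of the excess α, but that advantage is known for one cocoa butter at 0–25 °C on one 23 MHz instrument. Whether the single sinc is too rigid or just has badly set constants is unsettled. The fractions remain semi-quantitative, and α-rich samples gain nothing: both fits call about a fifth of the signal β/β′ when diffraction shows only α.

Choose a provisional holding time from the distribution fit, and adopt it once diffraction confirms that butter held that long meets your rule.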